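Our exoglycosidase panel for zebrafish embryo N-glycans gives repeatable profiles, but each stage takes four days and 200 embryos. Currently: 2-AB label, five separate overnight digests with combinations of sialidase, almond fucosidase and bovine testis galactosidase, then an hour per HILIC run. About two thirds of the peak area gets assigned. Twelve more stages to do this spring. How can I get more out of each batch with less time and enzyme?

Stop running the full panel on every stage, since most peaks will recur. Run it once on a pool of early, middle and late material to build a glucose unit library. Then give each stage an undigested run and one combined digest, returning to the panel only for new peaks. Two runs instead of six should let you try 70 embryos.

Freeze stages as you collect them and process them together, with an aliquot of the pool as a control. Dry the labeled glycans and digest in 5 to 10 µL at your usual enzyme concentration, so enzyme use falls with volume. Compare four hours with overnight on the pool, but expect almond fucosidase to need the longer time.

If you have UHPLC, a 1.7 µm amide column roughly halves the run time. Otherwise, trim the empty parts of the gradient and run overnight. Procainamide gives stronger fluorescence and much better MS signal if embryos remain limiting, but switch before building the library because retention changes.

For the unassigned third, try jack bean mannosidase on the pool first, since oligomannose glycans are abundant in embryos and your panel leaves them untouched. Add hexosaminidase to a separate combined digest, and send some pool for LC-MS. That will probably assign more than repeating your current digests would. Some peaks may carry Galβ1-4Gal, a cap on zebrafish Lewis x antennae that resists bovine testis galactosidase and blocks the fucosidase too. Rather than spending more enzyme on them or scoring them as lacking terminal galactose, look for extra hexoses and a Hex2HexNAc1dHex1 antenna fragment by MS/MS.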